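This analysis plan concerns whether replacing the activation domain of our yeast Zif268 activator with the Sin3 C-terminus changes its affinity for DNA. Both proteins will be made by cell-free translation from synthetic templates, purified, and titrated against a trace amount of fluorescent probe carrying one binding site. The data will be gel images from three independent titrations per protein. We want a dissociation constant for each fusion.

We will keep Zif268 and analyse binding in the standard way. In living yeast, joining Zif268 to a corepressor can stall growth, probably by silencing essential genes at chance binding sites, which makes TetR the better choice there. These proteins are made and assayed without cells, so no growth is at stake. For each lane, we will divide bound signal by total signal, then fit fraction bound = P/(Kd + P), where P is the protein concentration. We will report each Kd with its spread across titrations.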